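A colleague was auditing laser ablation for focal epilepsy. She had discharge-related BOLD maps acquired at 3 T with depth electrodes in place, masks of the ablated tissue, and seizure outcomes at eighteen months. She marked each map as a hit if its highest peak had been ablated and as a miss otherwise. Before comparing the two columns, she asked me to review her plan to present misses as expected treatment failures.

That table would predict failure for people who may do well. Her misses combine maps where no activation was treated with maps where a weaker cluster was destroyed. Electrodes attenuate signal for roughly 1.75 cm around each contact, so the activation that matters may be broken up or outranked. Merging these cases can take a highly reliable prediction of failure down to being right only about six times in ten.

I recommended the following steps.

1. Threshold each discharge type's positive response at z > 3.1 and cluster P < 0.01. Call the peaks of the two strongest clusters z1 and z2. Medium confidence means 0.0813·z1 + 0.6135·(z1 − z2) > 1, and high confidence means 0.025·z1 + 0.080·(z1 − z2) > 0.302. Require at least medium, and expect to lose about half the maps.

2. Coregister the lesion. A map is fully concordant when its top voxel is inside. It is partially concordant when that voxel is outside but within 2 cm and its cluster overlaps the lesion. It is partially discordant when the top cluster is untouched but another significant cluster was ablated, and fully discordant when none was.

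3. Most importantly, restrict Fisher's exact test to the fully concordant and fully discordant maps, comparing Engel I–II with III–IV after at least a year. List both partial categories separately as indeterminate, even if they hold two fifths of the maps.

4. Repeat at other thresholds, see whether ablated secondary clusters adjoin contacts, and examine each patient's other confident maps for a second focus.

Her report should say that full discordance suggests a poor outcome, while full concordance guarantees nothing. I added that the approach rests on slender evidence from resections, and that other labs' findings are mixed. She should check its value for ablation by running the pooled version as a sensitivity analysis.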